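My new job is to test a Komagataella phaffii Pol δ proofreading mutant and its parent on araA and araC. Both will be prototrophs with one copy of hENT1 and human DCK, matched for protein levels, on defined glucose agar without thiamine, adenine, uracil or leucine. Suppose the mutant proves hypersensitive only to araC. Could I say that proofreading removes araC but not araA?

Unequal expression between strains would be the standard objection, but the matching deals with that. What bothers me is that two selective enzymes act in succession, and I would be crediting all the selectivity to the later one. Any preference upstream determines what the downstream enzyme ever gets to see.

Upstream I have deoxycytidine kinase, which is comparatively poor with araA. I could end up claiming a specificity for the exonuclease when hardly any araA had reached DNA.

In W303 budding yeast on such medium, the first phosphorylation limits these drugs more than entry does, and human adenosine kinase (ADK) alongside DCK brings sensitivity to both, even without hENT1. I can only suspect that for Komagataella. I'll build parent and mutant with ADK plus DCK, with and without the transporter, blot for both kinases, and titrate from about 10–20 μM over five days. If ADK uncovers araA hypersensitivity, activation was the problem, and if the transporter-free strains respond well too, I'll continue with just the two kinases.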